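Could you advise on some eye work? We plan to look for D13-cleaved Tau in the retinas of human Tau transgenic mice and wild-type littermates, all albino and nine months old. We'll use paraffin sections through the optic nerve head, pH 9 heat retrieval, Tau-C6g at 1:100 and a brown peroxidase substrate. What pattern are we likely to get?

Melanin is the usual concern with a brown stain in the eye, but your albino animals remove it.

I'd think more about asking a coloured deposit to identify a protein. Tissue presents all its components at once, and if an antibody recognises a second one, the resulting pattern can look every bit as orderly as a true one.

In mouse brain prepared your way, Tau-C6g labels wild-type neurons even though mouse Tau lacks the epitope, so the stain doesn't establish cleavage. Its target there is unknown, and I can't say whether retina contains it. I suspect that both your genotypes will stain, making cleavage look more widespread than it is.

Try the wild-type sections first. They should be blank, and preadsorbing the antibody with cleaved Tau should remove any transgenic signal, before you trust the method. For better evidence, freeze the other retina and run 20 µg of lysate on a denaturing blot. Include 200 ng of recombinant human Tau cut with 330 ng of active Caspase-6 at 37°C for one and four hours. Accept a band of Tau's size only when it is absent from wild-type retina and uncut Tau. Don't take a blank lane as proof of no cleavage, because this antibody can miss cleaved Tau from brain and may do so in retina.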